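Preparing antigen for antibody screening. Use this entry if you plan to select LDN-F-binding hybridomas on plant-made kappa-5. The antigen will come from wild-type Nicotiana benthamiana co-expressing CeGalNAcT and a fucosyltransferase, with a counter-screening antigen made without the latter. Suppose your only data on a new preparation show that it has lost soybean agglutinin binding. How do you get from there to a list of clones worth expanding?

1. Check which fucosyltransferase was used, because it determines what the clones will see. Choose schistosome FucTD or FucTE for mostly LDN-F. The hybrid sialTnFucT9a also makes substantial fucosylated terminal GlcNAc, so antibodies against that structure could pass your screen.

2. Treat the lectin result as preliminary, since binding disappears whether GalNAc is hidden or lacking. Blot with 290-2E6 to establish that some LDN-F is present.

3. Characterize each new combination once. Free the glycans from both purified antigens, derivatize them with anthranilic acid, and measure by negative-ion MALDI-TOF. Measure again after a mixed β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest, because different structures can weigh the same.

4. Accept the antigen if LDN-F at m/z 1860 dominates and resistant fucosylated GlcNAc at 1657 is absent. These values include core xylose and fucose. If 1657 is substantial, remake the antigen with FucTD or FucTE and retest, since binding to a mixture cannot establish specificity.

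5. Coat both antigens equally so that signals are comparable. Expand clones that bind the accepted antigen and leave the counter-screen blank.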